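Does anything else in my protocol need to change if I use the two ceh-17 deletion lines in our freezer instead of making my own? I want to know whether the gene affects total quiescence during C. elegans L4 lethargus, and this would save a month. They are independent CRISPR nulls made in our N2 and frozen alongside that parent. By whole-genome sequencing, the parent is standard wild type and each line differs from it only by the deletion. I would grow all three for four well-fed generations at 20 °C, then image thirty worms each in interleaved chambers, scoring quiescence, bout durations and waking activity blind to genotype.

The usual worry with inherited strains is that they differ from the control at more than the gene of interest. Laboratory N2 stocks drift, and background variants can alter activity and quiescence. Here, however, the deletions were made in your own N2, frozen alongside it, and sequenced with it. The parent is standard wild type and each line differs only by its deletion, so outcrossing has nothing identified to remove. Sequencing can miss some variants, but the same hidden change is unlikely to have arisen in two independent lines. New deletions would offer no stronger assurance.

Freezing and recovery raise a different concern, because starvation and other stresses can affect the behavior of descendants. Four well-fed generations at 20 °C is a reasonable allowance for that, and the parent goes through the same recovery. Interleaving spreads chamber and temperature effects across genotypes, and blind scoring keeps expectations out of the measurements.

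As for the biology, ceh-17 is needed for proper development of the ALA neuron, which is central to stress-induced sleep. The mutants could therefore show little change during lethargus, but that would be an answer to your question, and it would apply equally to lines you made yourself. A general movement defect could masquerade as altered quiescence, but you are already measuring waking activity. Bout durations will likewise show whether a similar total conceals more fragmented sleep. Thirty worms per strain is a sensible sample for a moderate to large effect, and agreement between the two alleles would give good grounds for attributing a difference to the gene.

Use the two freezer lines with their parent and save the month. Nothing else in the protocol needs to change.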